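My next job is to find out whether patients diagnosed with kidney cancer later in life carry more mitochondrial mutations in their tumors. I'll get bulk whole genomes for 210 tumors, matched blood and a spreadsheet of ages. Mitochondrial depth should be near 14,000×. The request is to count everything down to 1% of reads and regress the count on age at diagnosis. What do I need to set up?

The regression depends on what I count, so the cutoff comes first. A 1% variant would have about 140 supporting reads, which sounds convincing. But in bulk tumor genomes, calling that low can admit excess T>G substitutions despite great depth, two agreeing callers, a matched normal and support on both strands. Those calls may be artifacts, though their origin hasn't been shown. If they are, I would be fitting age against a count inflated by an unknown amount. I'll use 5% and work in this order.

1. I'll run Mutect2 in mitochondrial mode and a tumor-normal caller based on SAMtools mpileup, keeping their shared calls.
2. I'll remove positions 513–525 and 3105–3109.
3. I'll require a mutant read fraction above 5% in the tumor and below 1% in blood, with at least two supporting tumor reads on each strand.
4. I'll plot the pooled spectrum by strand. I expect mostly C>T on the heavy strand and T>C on the light strand. The control region gets its own panel because the bias reverses there.
5. Since the request was for 1%, I'll make the same plot for calls at 1–5%. If it matches, I can lower the cutoff and confirm key calls in an independent library. If it gains T>G or loses strand bias, or I can't make the comparison, I stay at 5%.
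6. I'll fix the cutoff before looking at ages, then count per patient and fit the regression.

A 5% cutoff also drops any real mutations below it, so I won't write that low-level mutations are rare at any age. Unless the spectra justify going lower, I'll deliver the relationship between age at diagnosis and the number of somatic substitutions above 5% heteroplasmy, with that threshold printed on the figure.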